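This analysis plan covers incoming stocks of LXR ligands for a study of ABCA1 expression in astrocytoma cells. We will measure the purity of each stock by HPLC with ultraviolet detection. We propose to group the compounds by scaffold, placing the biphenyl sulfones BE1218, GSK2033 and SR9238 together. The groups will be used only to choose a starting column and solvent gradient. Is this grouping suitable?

Scaffold groups mislead when they stand in for biological direction. In CCF-STTG1 cells with charcoal-stripped serum, BE1218 partly activates an ABCA1 reporter that GSK2033 and SR9238 suppress, although all three are called inverse agonists. Treatment groups therefore need to be based on responses relative to vehicle.

Here, the groups determine only chromatography conditions, which depend on chemical properties and are unaffected by what a ligand does to transcription. We will keep the three sulfones together, start them on the same column and gradient, and report each stock's purity as usual.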